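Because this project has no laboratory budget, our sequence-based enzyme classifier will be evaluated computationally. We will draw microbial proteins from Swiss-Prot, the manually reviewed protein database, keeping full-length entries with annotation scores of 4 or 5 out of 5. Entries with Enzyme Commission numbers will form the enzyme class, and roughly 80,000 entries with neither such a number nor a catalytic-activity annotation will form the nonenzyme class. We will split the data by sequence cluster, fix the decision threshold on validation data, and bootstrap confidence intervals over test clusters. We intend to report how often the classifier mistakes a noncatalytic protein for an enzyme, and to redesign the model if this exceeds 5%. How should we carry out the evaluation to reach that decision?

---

Your cluster split limits leakage between close relatives, and fixing the threshold on validation data keeps you from tuning to the test set. Sampling noise also looks manageable. If your test negatives amounted to 2,000 independent clusters, a 5% rate would carry a 95% interval of about one percentage point either way, and your bootstrap respects that grouping.

That interval, though, describes disagreement with the labels, and a protein without a catalytic annotation is not necessarily noncatalytic. The annotation score reflects how much is recorded about an entry, without certifying that its function is completely described. Well-annotated proteases, nucleases or transferases can lack both fields, with their activity mentioned only in free text or not yet recognized.

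Would there be enough to matter? Suppose 3% of your negatives are really enzymes and the classifier detects 90% of them. Those correct calls contribute 2.7 points of apparent error. A true false-positive rate of 3% on the remainder adds 2.9, giving 5.6% and triggering the redesign of an acceptable model. These figures are illustrative, but modest contamination clearly suffices, and more data would not remove it.

Simply discarding every negative with an enzyme-like domain would bias you the other way, because it removes inactive enzyme relatives, which are your hardest true negatives. The disputed entries need individual inspection, which costs only time.

I am confident that mislabelling is a large enough risk to affect your decision, although I cannot tell its actual size. Keep your design, but audit about 200 randomly chosen test negatives called enzymes, mixed blindly with a random sample of those called nonenzymes. Use function notes, experimental evidence and conservation of catalytic residues to classify each as catalytic, noncatalytic or unresolved. Weight the results back to the test set, include the audit's sampling error, and report the rate with unresolved cases counted both ways. Redesign if the corrected rate exceeds 5% under both treatments, and call the result inconclusive if its range straddles 5%.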